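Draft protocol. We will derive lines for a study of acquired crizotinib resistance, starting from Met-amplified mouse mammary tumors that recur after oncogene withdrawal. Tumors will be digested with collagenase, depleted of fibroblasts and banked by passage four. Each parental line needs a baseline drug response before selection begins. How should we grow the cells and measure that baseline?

Comments. This protocol separates cells from their neighbors, then asks what they depend on. A dependence can vanish from view when the cue that engages it is left behind. An antifungal, for instance, can look useless against Cryptococcus in air yet work at tissue levels of carbon dioxide, possibly because the gas alters its membrane.

Here the discarded stroma can supply Met's ligand, hepatocyte growth factor (HGF). Without it, a sensitive parent might barely grow and seem resistant before selection starts. Amplified cells can still need HGF despite serum, EGF and insulin. Labs' results are mixed, so test each parent.

1. Plate in DMEM with 10% serum, glutamine, antibiotics, 10 ng/mL EGF, 5 µg/mL insulin and 250 ng/mL HGF. Keep a smaller culture without HGF.
2. Compare Met copy number in tumor and early passages by qPCR.
3. Grow each parent and a non-amplified control for three days in vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib.
4. Compare doublings between drug and vehicle at the same HGF level, accepting a baseline only where the control grew.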